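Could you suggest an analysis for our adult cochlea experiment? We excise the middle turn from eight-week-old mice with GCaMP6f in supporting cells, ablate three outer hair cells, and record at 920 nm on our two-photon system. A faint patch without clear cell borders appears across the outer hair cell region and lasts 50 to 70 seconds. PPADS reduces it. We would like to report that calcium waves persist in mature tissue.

The missing cell borders are what catch my eye. A GCaMP response should take the shape of the cells expressing it, whereas injured epithelium can produce a blurred glow without any indicator, in adults mainly in this very region. It shares your duration and your PPADS sensitivity, so those observations leave the question open.

First, repeat your three-cell ablation in eight-week-old GCaMP-negative littermates, keeping the middle turn, depth, laser power and gain unchanged. Use several mice, since many adult recordings will show nothing and one blank movie proves little. The effect has not been widely characterised, so your own controls must set its size.

Second, make standard-deviation projections and align them with GFP staining. Outline expressing cells and hazy patches separately, and inspect single cells, because staggered transients can average into a slow hump.

Third, remove background using a quiet area and compare genotypes as ΔF above the 30-second preablation mean.

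Claim calcium if expressing cells clearly outshine the controls. To claim that PPADS acts on it, also show a larger within-cochlea reduction than in negative mice.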